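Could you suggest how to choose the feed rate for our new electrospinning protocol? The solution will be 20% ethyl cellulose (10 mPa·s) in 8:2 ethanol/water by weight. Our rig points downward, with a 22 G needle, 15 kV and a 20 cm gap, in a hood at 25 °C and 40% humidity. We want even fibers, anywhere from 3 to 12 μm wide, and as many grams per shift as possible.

You are searching for a maximum along one control, so much depends on when you stop searching. The natural rule is to advance until things go wrong. That works only if they keep going wrong, and a control that affects several processes at once can harm the result over one interval and help it over the next.

Here that rule would halt you near 10 mL/h, where clogging and instability increase. You would settle on about 1 mL/h and 0.2 g/h, roughly a hundredth of the available output.

With your formulation, a plain needle can spin stably again at 100–150 mL/h. The top rate gives about 25 g/h of porous fibers around 6 μm wide, without beads and more even than the slow-spun ones. Rapid flow probably outruns drying at the tip, while ethanol loss in flight may solidify the polymer early enough to prevent splatter.

Fix the list of rates beforehand, at 1, 10, 30, 60, 100 and 150 mL/h, and complete it. Ground the collector and confirm that the pump won't stall. Jetting may be intermittent at 30 and 60. Above that, expect the cone to disappear into the needle, and keep running when it does. Collect for ten minutes per rate, vacuum-dry, weigh, and look for beads and fused fibers by electron microscopy. Write into the protocol the highest rate that gives steady jetting and clean, separate fibers on repeated runs.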